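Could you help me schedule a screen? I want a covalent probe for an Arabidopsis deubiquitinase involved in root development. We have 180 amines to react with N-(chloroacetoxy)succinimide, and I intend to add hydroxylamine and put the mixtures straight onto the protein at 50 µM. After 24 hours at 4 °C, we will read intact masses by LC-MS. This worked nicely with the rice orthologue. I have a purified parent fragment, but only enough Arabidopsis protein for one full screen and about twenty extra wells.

Spend your extra wells finding out whether this protein keeps its signal in hydroxylamine. Some deubiquitinases lose it even though close relatives are unaffected, so relying on the rice result could waste your entire preparation.

Run four treatments in triplicate for the full 24 hours: DMSO, hydroxylamine at the planned final concentration, quenched amine-free reaction, and unquenched amine-free reaction. Compare raw protein intensities as well as masses. No generally safe hydroxylamine concentration is known.

If the signal holds, quench library aliquots just before use at that concentration. If it falls, leave the quench out, provided the unquenched blank shows mostly unmodified protein. Should that blank be dominated by additions of about 76 Da, cut back the ester or purify the products first.

Next, check reaction conversion and run the library alongside DMSO and reagent-only wells. Advance compounds whose expected single adduct exceeds that of your parent at 50 µM, and reject any that attach repeatedly. Retest them purified, then assess selectivity in root lysate.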